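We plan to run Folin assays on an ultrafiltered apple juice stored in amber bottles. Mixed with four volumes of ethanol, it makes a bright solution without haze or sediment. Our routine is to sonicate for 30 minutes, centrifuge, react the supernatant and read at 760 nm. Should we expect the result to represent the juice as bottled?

A separation ahead of a measurement always makes me ask what gets left behind, since totals fall if the target is concentrated there. A crab's hormone-storing organ can seem nearly empty just because the dissection missed the small regions richest in hormone.

With cloudy juice, clarifying before the colour reaction can cost a fifth to a third of the Folin value, probably because reactive compounds leave with the particles. Such extracts are best reacted first and filtered just before reading.

That loss requires solids to remove, though. Your juice has none, and the ethanol brings nothing out of solution, so the supernatant is effectively the entire extract. Whatever ultrafiltration took out was gone before bottling. Expect a representative Folin value, and spin, react and read as you normally do.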